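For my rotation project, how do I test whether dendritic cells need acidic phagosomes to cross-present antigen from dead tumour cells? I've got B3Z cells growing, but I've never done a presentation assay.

Feed dendritic cells dead, ovalbumin-containing tumour cells with or without bafilomycin or ammonium chloride, then fix them and add B3Z. These report SIINFEKL on H-2Kb by making beta-galactosidase, and fixing lets you wash the drug away without processing restarting. Get the assay working without inhibitors first.

Use C57BL/6 bone marrow dendritic cells or the MutuDC line. Ideally, the tumour cells should lack H-2Kb so they can't present directly. Kill them with UV, leave them overnight, confirm death with annexin V and a viability dye, and wash away free ovalbumin.

Plate 100,000 dendritic cells per well in 96-well triplicates, and add one, three or ten corpses per three dendritic cells for six to eight hours. Wash, fix in 0.5 to 1% paraformaldehyde for ten minutes, quench with glycine and wash three times, since leftover fixative kills B3Z. Add 100,000 B3Z overnight, lyse in CPRG buffer and read at 570 to 595 nm several times as the colour develops.

Include ovalbumin-negative corpses, corpses without dendritic cells, and a SIINFEKL titration from 1 pM to 10 nM. Run the peptide alone this week, because B3Z can lose sensitivity when overgrown or passaged too long.

Once you have a signal, try 10, 30 and 100 nM bafilomycin against DMSO, added an hour or two after the corpses to allow some uptake. Run 10 to 20 mM ammonium chloride in parallel, keeping it present until fixation. Even high bafilomycin doses may leave enough acidity for antigen to escape into the cytosol. This varies between systems, so follow acidification with pHrodo-labelled corpses in treated and untreated cells, comparing each with its starting signal. Check viability and uptake of corpses carrying a pH-insensitive dye by flow cytometry. Also pulse drug-treated cells with a subsaturating peptide dose.

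Losing the corpse response with both drugs while uptake and peptide presentation remain intact supports a need for acidification, though both affect endosomes and lysosomes too. If only ammonium chloride blocks it, strong acidification is probably unnecessary, but a mild pH drop may matter, or the base may be disrupting trafficking. Call acidification dispensable only if presentation survives both with neutralisation verified.

An increase would also be believable, as reduced degradation can preserve antigen. If fixation leaves too little signal, switch to the more sensitive OT-I T cells and measure CD69 or IL-2.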